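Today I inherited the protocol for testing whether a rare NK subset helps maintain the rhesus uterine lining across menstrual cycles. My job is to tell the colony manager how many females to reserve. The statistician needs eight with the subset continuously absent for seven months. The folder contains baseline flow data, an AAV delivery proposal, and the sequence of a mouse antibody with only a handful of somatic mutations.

The number to dose is roughly eight divided by the fraction that stays depleted. If I borrow that fraction from vectored HIV antibodies, I could reserve far too many animals. Those antibodies are heavily mutated, which tracks with anti-drug responses, and ours is not. Mouse variable domains can last this long without grafting or immunosuppression, so I see no reason yet to risk affinity or disturb uterine immune cells.

I'll request a pilot first. We will keep the variable domains, add tagged rhesus IgG1-LS, and include three miR-142 target sites in the 3′ UTR. AAV9-seronegative females whose allotypes all bind will get 3 × 10^12 genome copies/kg of AAV9 over six muscle sites, with no immunosuppressants.

I'll score rejection when anti-drug antibodies rise, serum antibody collapses and cells return. A brief anti-drug rise alone won't count. Biopsies with tag staining will check that uterine cells are really gone.

The evidence is too thin to assume universal success, so I'll finalize the reservation after the pilot, with a margin for its uncertainty.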